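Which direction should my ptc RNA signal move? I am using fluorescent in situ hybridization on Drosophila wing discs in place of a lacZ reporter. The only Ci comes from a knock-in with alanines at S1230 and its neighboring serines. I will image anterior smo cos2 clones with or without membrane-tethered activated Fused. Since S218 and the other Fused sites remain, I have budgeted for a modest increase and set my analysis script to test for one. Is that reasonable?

The RNA in each clone reflects Ci that has escaped processing because Cos2 is gone, plus whatever Fused (Fu) does to that Ci. The second contribution depends on which sites are missing. Fu strongly stimulates intact Ci without Cos2, but it generally fails to stimulate, and often inhibits, Ci lacking a site cluster. Cos2 probably helps Fu make use of an incomplete set. Even deletions that are hyperactive with Cos2 can reverse, so your remaining sites do not promise a smaller rise.

Predict a fall or no change, and make the test two-sided. For each condition, divide clone RNA signal by the anterior-posterior border signal in wild-type discs hybridized together with yours. Subtract the value without Fu from the value with it.

Run dose-matched wild-type Ci, which should rise, and repeat in smo clones retaining Cos2. Stain full-length Ci to check abundance. Compare the variant's border with and without Fu kinase activity before calling it unresponsive. The reversal rests on limited ptc-lacZ evidence, so these controls also check it for your readout.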